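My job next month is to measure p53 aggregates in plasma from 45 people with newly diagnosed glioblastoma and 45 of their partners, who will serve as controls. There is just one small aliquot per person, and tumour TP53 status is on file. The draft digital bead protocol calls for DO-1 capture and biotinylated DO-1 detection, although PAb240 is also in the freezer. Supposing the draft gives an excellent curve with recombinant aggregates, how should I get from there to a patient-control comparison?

Switching the detector to biotinylated PAb240 comes before everything else. DO-1 can stay on the beads, but it takes no account of folding, and pairing it with itself can leave the partners reading nearly as high as the patients. An excellent recombinant curve wouldn't warn me, as there is no plasma background in it. Perhaps native dimers and tetramers get counted, or perhaps anti-mouse antibodies form a bridge. I needn't settle that to choose the pair.

PAb240 sees an epitope opened up by unfolding. I should be ready for patient readings about six times lower and resist switching back, because what I gain is a much clearer gap between the groups.

Before touching the aliquots, I'll check the new detector against recombinant aggregates, purely to see that it works. Then I need a calibrator. I'll take carboxylated silica particles of 15 nm, activate them with EDC and sulfo-NHS, and couple the PEG-spaced DO-1 and PAb240 epitope peptides, adding 5 µL of each 1 mM stock to 1 mL of particles at 200 nM. Dilutions of that will give me a curve in particle equivalents, which is the unit I'll report.

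With so little plasma, using 5 µL is tempting, but 20 µL separates samples better. Each well gets 20 µL plus 80 µL diluent. For good signal over background across a wide range, I'll run the detector at 0.3 µg/mL and follow with 150 pM streptavidin-β-galactosidase. Patients and partners will share plates.

When reading the results, I won't take an isolated high partner as assay failure, since that still happens with this pair. Nor will I exclude patients with wild-type TP53, because the signal is raised in their group too. My write-up must allow for unfolded monomers, even though strongly positive plasma contains material of aggregate size that binds both antibodies.

I'll amend the protocol to DO-1/PAb240 now and spend the aliquots on that.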